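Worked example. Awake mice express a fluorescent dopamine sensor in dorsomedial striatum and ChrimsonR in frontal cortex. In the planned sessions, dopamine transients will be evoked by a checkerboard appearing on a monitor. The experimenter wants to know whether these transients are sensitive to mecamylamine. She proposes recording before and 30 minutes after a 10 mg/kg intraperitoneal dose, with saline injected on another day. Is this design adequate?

Yes. This dose cuts visually evoked dopamine in the dorsomedial striatum by more than half, so injection is enough to detect the sensitivity she is asking about.

Injection becomes a doubtful guide when dopamine in this region is evoked by optogenetic stimulation of frontal terminals. That response survives the systemic dose almost untouched, although infusion at the recording site removes much of it, and it should not be called non-nicotinic without a local test. These mice carry the opsin, but the stimulus in her sessions is a picture on a screen. She has no need for a drug cannula.

She should keep the checkerboard and its timing the same throughout, average the transients in each recording block, and express the later block as a fraction of baseline. Comparing that fraction between drug and saline days within each mouse accounts for handling and repeated viewing. An injection does not locate the drug's action, so the appropriate wording is "sensitive to systemic mecamylamine." She should run the experiment as proposed.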